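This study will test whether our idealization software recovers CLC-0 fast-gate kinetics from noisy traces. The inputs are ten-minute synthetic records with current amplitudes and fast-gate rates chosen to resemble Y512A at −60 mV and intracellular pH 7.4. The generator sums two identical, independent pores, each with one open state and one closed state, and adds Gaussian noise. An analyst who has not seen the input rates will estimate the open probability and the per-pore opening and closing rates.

The standard analysis assigns every dwell to fast gating, and its weakness is that any slow-gate closures are counted too. In real Y512A patches these are frequent, and some are brief enough to pass for fast closures. They depress the open probability and opening rate unless zero-current events longer than about five fast closed-time constants are excluded.

Our generator has no inactivated state. Every zero-current event, however long, is a chance overlap of two fast closures, and a cutoff would only discard valid data. We will therefore apply the standard analysis to the complete records.

1. We will filter each trace at 100 Hz and idealize it into levels with zero, one and two open pores.
2. We will sum the time at each level to obtain T₀, T₁ and T₂, and tally the transitions Nᵢⱼ from level i to level j.
3. We will calculate the open probability as Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
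4. We will calculate the opening rate as α = (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate as β = (N₂₁ + N₁₀)/(2T₂ + T₁). The factors of two appear because either pore can make the next move when both are in the same state.
5. We will apply a missed-event correction wherever dwell times approach the dead time of the filter.
6. We will check that the three occupancies match (1−Po)², 2Po(1−Po) and Po², that the zero-current time constant is near 1/(2α), and that N₁₂/T₁ agrees with α.
7. We will then reveal the input values and report the error in each estimate.

Any discrepancy beyond sampling error will be investigated as an effect of noise, filtering or idealization. The conclusions will apply to the recovery of fast gating, since that is the only gating these traces contain.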